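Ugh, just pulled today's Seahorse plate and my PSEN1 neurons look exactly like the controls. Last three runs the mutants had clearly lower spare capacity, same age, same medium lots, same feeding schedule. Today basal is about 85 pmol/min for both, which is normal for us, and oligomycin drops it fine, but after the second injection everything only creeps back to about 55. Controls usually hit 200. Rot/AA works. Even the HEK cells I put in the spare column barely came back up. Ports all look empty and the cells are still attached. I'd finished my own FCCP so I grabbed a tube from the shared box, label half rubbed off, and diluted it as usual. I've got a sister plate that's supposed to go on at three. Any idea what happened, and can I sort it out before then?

It's very likely the borrowed FCCP, which could be a weaker stock, degraded or something else entirely. The HEKs failed too, while basal respiration, the other drugs and the injections were fine. Without proper uncoupling you can't measure spare capacity, so this doesn't contradict your earlier runs, and you can probably fix it by three.

1. Get FCCP of known concentration, ideally an unopened kit vial, fresh powder dissolved in DMSO or an aliquot that worked for someone this week. Don't just use more of the mystery tube, because too much FCCP also suppresses respiration.

2. If you have a spare hydrated cartridge, expendable cells in an XF plate and about an hour, test the new stock after oligomycin at half, one and two times your usual dose. A rise well above basal means it's working.

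3. If you can't test it, run the trusted stock at your usual concentration. With a port free, you can add a second FCCP injection before Rot/AA as insurance. Keep the neurons in culture medium until 45–60 minutes before the run, and replace the cartridge if it's already loaded with the suspect FCCP.

If you can't find reliable FCCP, hydrate a cartridge tonight and run tomorrow. One extra day in culture matters much less than losing the plate.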